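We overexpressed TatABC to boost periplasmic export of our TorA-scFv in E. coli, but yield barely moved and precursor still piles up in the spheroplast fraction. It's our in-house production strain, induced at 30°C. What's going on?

My best bet is that folding limits export. Tat favours folded cargo, and most scFvs need disulfides that cannot form in a reducing cytoplasm. TorA fusions also aggregate readily, and spheroplast fractions include inclusion bodies.

Lyse the spheroplasts, spin at 15,000 g for 15 minutes, then ultracentrifuge the supernatant and blot all three fractions. Alongside, test TorA-GFP export with and without extra TatABC.

- Precursor in the first pellet suggests aggregation. Induce overnight at 18 to 25°C with five to ten times less inducer.
- Soluble or membrane-associated precursor, with good GFP export, suggests rejected cargo. Coexpress Erv1p and PDI (CyDisCo) to form cytoplasmic disulfides in your existing strain. AMS labelling will reveal free cysteines.
- Poor export of both proteins points to the machinery. Check membranes for TatA, TatB and TatC, and titrate their expression, since too much stresses cells.

I'd try CyDisCo and gentler induction together first. Measure periplasmic antigen-binding activity, and blot for GroEL so that lysis doesn't pass for export. Check processing too, because cytoplasmic clipping of the TorA signal leaves mature-sized protein that cannot be exported.

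If yield stays low, switch to a PelB or DsbA signal. Sec export followed by periplasmic folding suits most scFvs.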